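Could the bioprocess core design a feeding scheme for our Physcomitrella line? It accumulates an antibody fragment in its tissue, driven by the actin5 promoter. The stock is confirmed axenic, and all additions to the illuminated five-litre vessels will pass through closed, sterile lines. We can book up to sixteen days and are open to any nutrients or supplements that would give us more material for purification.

Contamination is the first concern most people have about feeding, but your clean stock and closed lines deal with that.

The harder matter is that "more material" can mean tissue or protein. Feeds are commonly picked on the expectation that whatever promotes growth will promote production, although the two can respond independently or even in opposition.

For your moss, the tempting feed is sugar, which supplies carbon and induces fast-growing caulonema, as yield-enhancing auxin does. However, in lit actin5 cultures, 1% glucose or sucrose can cost most of the product over two to three weeks, with no growth dividend from glucose. The reason hasn't been established. A generous feed could thus leave you with less fragment.

Our scheme would contain no sugar. We would start at about 100 mg dry weight per litre in Knop with microelements and 1 g/L MES, pH 5.5. In triplicate, we would compare untreated cultures with ones given 10 µM of the auxin 1-naphthaleneacetic acid on day 3, tracking nitrate, biomass and product. Total fragment per vessel would decide between them. Be ready to purify around days 7–9, when reactors tend to peak, because feeding nitrate won't prevent the subsequent decline.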